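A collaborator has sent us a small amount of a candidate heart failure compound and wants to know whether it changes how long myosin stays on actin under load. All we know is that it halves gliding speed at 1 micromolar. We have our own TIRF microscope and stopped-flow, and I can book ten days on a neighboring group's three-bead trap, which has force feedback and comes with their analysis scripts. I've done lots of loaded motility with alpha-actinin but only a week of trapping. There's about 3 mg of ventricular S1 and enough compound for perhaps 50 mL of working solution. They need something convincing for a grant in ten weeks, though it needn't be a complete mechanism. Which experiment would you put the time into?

I'd put the main effort into the trap, with a week of stopped-flow first. Only the trap directly measures attachment time under a known load, whereas alpha-actinin motility mixes lifetime, force and the number of bound heads.

1. In weeks one and two, run a gliding dose response and choose a near-saturating concentration, with matched DMSO at 1% or less. Then measure ADP release from pyrene-actin S1 with and without compound, using about 0.5 micromolar acto-S1 and 50 to 100 micromolar ADP, chased with 2 mM or more ATP. Roughly twofold slowing at 1 micromolar would explain the gliding, though no change leaves a load effect open. Cap this at 1 mg of S1 and 20 mL of solution.

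2. In weeks three and four, practice pedestals and dumbbells, ideally alongside your neighbors, and spend two trap days getting drug-free events. Aim for activity on no more than about one pedestal in five.

3. In weeks five to seven, use six days alternating vehicle and compound, with feedback and saturating ATP, around 4 mM. Aim for at least five molecules per condition and a few hundred events each, spanning about 1 to 6 pN. The chambers will need only a few milliliters altogether.

4. Analyze each evening, fitting detachment rate against force with a dead-time correction and bootstrapping by molecule. That plot is your grant figure. Keep the last two days for repeats.

Your main risk is losing days to technique, so ask an experienced trapper to join the first sessions and check the script's event calls against raw traces. Under feedback, brief spikes in bead covariance can split one attachment into shorter ones. If you see that, merge before filtering or measuring events, wherever the gap is under twice the covariance window and the motor-bead force doesn't return to baseline.

If feedback proves troublesome, fixed traps still give lifetimes over a narrower load range. If you have no usable events by day four, switch to stopped-flow plus loaded motility, and present the load effect as an inference.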